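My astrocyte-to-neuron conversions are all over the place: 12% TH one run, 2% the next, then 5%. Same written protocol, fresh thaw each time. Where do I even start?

Start with the cells coming out of the thaw, since passage, recovery and density can all vary under one written protocol. Line up the three runs by cell lot, passage, confluence and virus batch, and see whether anything tracks with yield.

My suspects, in order, are these:

- The astrocytes start in different states. Use one early-passage bank, allow a fixed five to seven days of recovery, and seed by viable count. Keep to one serum lot if you use it.
- The viral dose drifts. Make one large batch, titrate it on your astrocytes and use single-use aliquots, because modest losses multiply across several vectors.
- The medium or coating varies. Aliquot small molecules and growth factors, add doxycycline fresh if you use it, and watch for neurons lifting during feeds.
- The denominator moves. Unconverted astrocytes can keep dividing, so count TH-positive cells per well too, using automatically chosen fields.

The quickest test is two separate thaws crossed with two virus batches, in triplicate, with shared medium. Stain for your factors on day 3 or 4, then for MAP2 and TH at the endpoint. Differences will follow the thaw or the virus, while scatter among replicates points to plating, handling or counting. Run a mycoplasma test alongside.

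If everything agrees within that plate but runs still differ, suspect medium preparation, and include a reference condition in every experiment so that you can compare within runs.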